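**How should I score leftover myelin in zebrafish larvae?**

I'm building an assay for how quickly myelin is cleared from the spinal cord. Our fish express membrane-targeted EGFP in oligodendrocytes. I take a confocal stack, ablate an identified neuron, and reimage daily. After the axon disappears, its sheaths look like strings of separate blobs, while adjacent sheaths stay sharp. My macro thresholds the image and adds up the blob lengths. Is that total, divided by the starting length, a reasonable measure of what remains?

**Best answer**

Treat that total as a likely lower bound. Sheaths that outlive their axons can form bright lumps with thin, weakly fluorescent membrane between them. A confocal may fail to detect that membrane, and your macro will then score it as cleared. Sharp neighbors don't exclude this, nor does seeing the same gap every day, because only affected sheaths dim and they can stay dim.

The most useful change is to acquire the whole series with two-photon excitation.

1. Excite at 920 nm, or at 950 nm if you need to avoid a cerulean label. Start with a 20×, 1.0 NA water lens and planes 1.5 µm apart.
2. Choose power, averaging, and threshold using trial larvae in which the axon has already gone. Optimize for the faint strands, since the blobs will be visible anyway.
3. Pick sheaths roughly parallel to the image plane. Store their initial traces and match them to later stacks by adjacent structures.
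4. Draw along projections of around eight planes, and examine every suspected gap plane by plane with the contrast turned up.
5. Score blobs plus connecting strands as a single sheath. Remove length only for receded ends and for gaps with no signal over more than about 1.5 µm, which is a practical convention.
6. Report 100 × current length / initial length.
7. If spectral confocal reflectance works in your preparation, assess compaction separately. Combine reflections at 448, 488, 552, and 638 nm and take reflective length over EGFP length. A sheath can stop reflecting and still be there.

Support for this bias is qualitative and comes from cortex, so test it in your fish. Capture degenerating and healthy sheaths with both microscopes in the same session. If confocal lengths fall short only for the degenerating ones, that difference estimates your error. Even two-photon stacks may omit the very faintest membrane.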